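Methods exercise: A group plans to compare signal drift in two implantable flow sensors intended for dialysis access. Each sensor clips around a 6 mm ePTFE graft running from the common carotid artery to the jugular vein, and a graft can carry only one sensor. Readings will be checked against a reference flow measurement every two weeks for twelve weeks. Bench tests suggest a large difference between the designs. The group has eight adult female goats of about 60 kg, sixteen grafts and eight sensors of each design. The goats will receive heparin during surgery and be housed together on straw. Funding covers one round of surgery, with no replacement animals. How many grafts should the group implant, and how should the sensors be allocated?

Eight goats, sixteen grafts and eight sensors of each design invite a paired comparison, with one design on each side of every neck. That would remove variation between animals and double the number of sensors tested. Before accepting it, I need to consider what two grafts would do to a goat.

Each graft holds a sensor, but it is also a low-resistance shunt from artery to vein. At 6 mm, I would expect it to carry roughly one to two litres a minute, against a resting cardiac output of perhaps five or six. One is a substantial load. Two could demand an increase of half or more for twelve weeks, creating a serious risk of high-output heart failure.

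The location adds to my concern. A goat's brain depends heavily on carotid supply, and bilateral shunts could lower pressure in both carotids while raising it in both jugulars. A single graft leaves one side intact. Narrowing the grafts would reduce the load, but would encourage thrombosis and alter the flows being measured.

Heparin can promote bleeding around the sensor, but its action is brief, and any early haematoma should affect both designs alike. Straw and shared housing bring contamination and knocks to the neck, which ordinary wound care should manage. Neither changes the allocation.

Giving up pairing costs precision. However, each sensor is compared repeatedly with its own reference, which removes much of the variation in true flow, and the expected difference is large. With one round of surgery, the group cannot pilot bilateral grafts and recover if the animals deteriorate.

I would implant eight grafts, one per goat, randomly assigning four goats to each design and comparing drift slopes with the animal as the unit. I would check patency at each visit, since an occlusion would be costly. I am fairly confident this is the better design, although it could miss a difference much smaller than the bench suggests.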